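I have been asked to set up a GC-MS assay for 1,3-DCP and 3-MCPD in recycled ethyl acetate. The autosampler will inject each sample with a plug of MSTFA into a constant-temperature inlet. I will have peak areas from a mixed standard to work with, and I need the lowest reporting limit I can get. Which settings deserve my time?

Most people would first try the inlet at 250 °C. That costs signal here, because sandwich silylation gives more of both compounds near 100 °C than at 200–250 °C. Labs differ on this, so I will check our instrument with triplicates at 100, 150 and 250 °C. I will compare raw areas, since ratios to labeled standards would conceal the losses. If a cooler setting gives my weaker analyte a larger, repeatable peak, I will adopt it. If the hot setting does as well or better, I will stay hot.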